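**Handout: What did you count?**

A bird pathologist seeing a large, walled mass of Leucocytozoon parasites would naturally assume it was one giant stage. However, small stages packed into a blood vessel produce the same picture, inflating the tally of giants and hiding the blockage. Classifying by form merges objects with different origins.

**Exercise**

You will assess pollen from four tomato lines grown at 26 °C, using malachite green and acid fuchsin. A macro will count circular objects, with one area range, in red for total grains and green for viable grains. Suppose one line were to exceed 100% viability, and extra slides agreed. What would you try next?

**Solution**

Like the pathologist, the macro has only form to go on, and a value above 100% means some green objects lack a counted red partner. In certain grapevines, small stained blobs, probably cytoplasm expelled from viable grains, appear in green alone. Suspect these as the equivalent of the packed vessel. They could also inflate lines with believable scores.

Overlay the counts on the originals for all four lines, and identify the unmatched objects. If they are small blobs, no additional stain is needed. Measure hand-classified objects, then split the size setting: put the red minimum below the smallest aborted grains and the green minimum just below the smallest real viable grains. Each line should then agree with its manual count.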